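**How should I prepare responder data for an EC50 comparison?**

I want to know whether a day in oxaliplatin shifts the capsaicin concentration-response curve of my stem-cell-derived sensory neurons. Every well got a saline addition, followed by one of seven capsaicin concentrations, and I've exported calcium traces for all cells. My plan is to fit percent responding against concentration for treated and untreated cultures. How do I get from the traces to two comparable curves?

**Best answer:** Settle what counts as responding before fitting anything. Oxaliplatin can make neurons react to the liquid addition itself. If a tenth of them do, saline mean + 3 SD reaches roughly the size of those responses. That threshold discards real capsaicin responders, which can lower your treated plateau and distort the EC50. Sharing it between groups just damages both curves.

1. For each addition, take ΔF as the smoothed peak minus the preceding baseline.
2. Pool untreated saline responses and choose one limit, C, above their noise but below unmistakable capsaicin signals. Do this before comparing groups.
3. Give each well the threshold min(its saline mean + 3 SD, C).
4. Fit the percentage of cells whose capsaicin ΔF exceeds that threshold.
5. Alongside the curves, report the percentage whose saline ΔF exceeds C.

Mechanical responders can lift the bottom of a curve, so refit using only saline-negative cells, bearing in mind that they are a selected subset. Trust an EC50 shift only if it also survives reasonable changes in C.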